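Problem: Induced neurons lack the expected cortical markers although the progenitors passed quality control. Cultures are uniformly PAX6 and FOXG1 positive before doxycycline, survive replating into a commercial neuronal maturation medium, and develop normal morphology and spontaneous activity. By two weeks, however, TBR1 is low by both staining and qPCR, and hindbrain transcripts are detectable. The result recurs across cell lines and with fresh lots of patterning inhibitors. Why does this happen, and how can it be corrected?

My leading suspect is the maturation medium. Newly induced neurons still respond to regional cues, and replating straight into Neurobasal Plus/B27 Plus can raise hindbrain genes and lower TBR1 despite good patterning and activity. Retinoids, which many complete media also contain, are the likely but unproven cause. Exposure begins after your quality control, which fits a problem that persists across lines and inhibitor lots.

Check the formulation with the supplier, and replate into standard Neurobasal with 2% B27 without vitamin A, plus BDNF and NT-3 at 10 ng/mL each. Stay vitamin A-free from induction until seven days after replating. You can then switch to Plus, which supports maturation with little effect on identity by that stage. Confirm the timing if you use another product.

The next possibility is NGN2 itself, which can produce mixed identities, including hindbrain-like and peripheral programs, in incompletely committed cells. Four to six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 before doxycycline secures anterior identity better than SMAD and WNT inhibitors alongside it. If you keep doxycycline on throughout, also try stopping after five to seven days. Expansion of a small posterior population is less likely given your uniform staining, but if you see Ki67-positive patches, use 1 to 2 µM Ara-C for 48 hours.

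To distinguish these, split one progenitor batch into your current medium, vitamin A-free medium, and that same medium with vitamin A-containing B27. Move some vitamin A-free wells to your current medium on day 7. Collect RNA before doxycycline, at replating, and 3 and 14 days later. Measure FOXG1, EMX1, TBR1, HOXA1, HOXA2, HOXB4, PHOX2B and PRPH, plus the retinoic acid targets CYP26A1 and RARB, which give an early readout. Retinoid targets and HOX genes rising only with early commercial medium or vitamin A implicate the medium, whereas PHOX2B and PRPH in every condition point to NGN2.

If FOXG1 persists and the hindbrain transcripts disappear but TBR1 stays low, check SATB2 for an upper-layer-like identity. CUX1 can mislead because unpatterned NGN2 neurons also express it. If you specifically need deep-layer neurons, delay induction by about a week, or fall back on conventional dual SMAD differentiation without NGN2.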